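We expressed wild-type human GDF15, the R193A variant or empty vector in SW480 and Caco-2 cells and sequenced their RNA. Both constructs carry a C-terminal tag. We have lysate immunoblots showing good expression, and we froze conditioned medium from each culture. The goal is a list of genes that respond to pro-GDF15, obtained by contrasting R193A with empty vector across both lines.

That contrast isolates the precursor only if the mutant cultures contain negligible mature protein. The necessary checks follow from how that protein arises.

Cleavage requires an accessible site and a protease that recognizes it. The mutation removes one site, but the host supplies the proteases, so resistance in one line need not carry over to another. R193A resists processing in SW480 yet still yields mature-sized protein in Caco-2. Pooling these lines could credit the precursor with genes that respond to its product.

Since other sites may serve, first scan the whole precursor, mature domain included, for two arginines separated by two residues. Matches are only candidates because folding can hide them. GDF15 has one at residues 209–212, an untested explanation for the escape.

Next, estimate each product as 0.11 kDa per residue, plus tags and glycans, and check that it keeps your epitope. The second site would remove 16 residues from the mature chain, about 1.8 kDa, so its product could look normal.

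Lysates hold almost entirely precursor even with wild type, so the evidence must come from medium. Blot all three conditions from both lines for the tag, which excludes endogenous GDF15. Reduce the samples to separate dimers, and look for precursor at about 35–40 kDa and mature protein at about 12–15 kDa.

Each form carries one tag per chain, so their signals, P and M, give:

Processed fraction = M / (M + P).

Baseline processing varies, so compare mutant with wild type within each line. Precursor retained in the matrix lowers P and inflates the fraction.

If M persists, test convertase and metalloproteinase inhibitors separately. Then test a double mutant, confirming its secretion, or identify the product's N-terminus.

Build the gene list only from cultures where M is negligible. For the others, change the line or construct.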